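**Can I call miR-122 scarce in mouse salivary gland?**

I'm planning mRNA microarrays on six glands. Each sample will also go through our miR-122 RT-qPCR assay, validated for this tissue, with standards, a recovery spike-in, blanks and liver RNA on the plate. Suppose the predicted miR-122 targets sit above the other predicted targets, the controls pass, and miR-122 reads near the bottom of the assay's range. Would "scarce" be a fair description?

**Best answer:** An mRNA array reflects a microRNA only indirectly, whereas a validated microRNA assay measures the molecule itself. You will have the direct measurement, so yes, "scarce" would be fair.

Trouble arises when the claim rests on high target expression alone. Across mouse tissues profiled by microarray, microRNAs whose targets exceed the general pool of predicted targets are not detectably less abundant than those whose targets sit level with it. Your conclusion doesn't pass through that inference. Whatever makes those transcripts high, it doesn't change the amount of miR-122 you measure.

Analyse the plate as you normally would:

1. Fit the standards to Cq = a + b × log10(copies), where Cq is the quantification cycle, a is the intercept and b is the slope.
2. Average the technical replicates for each gland, then calculate copies = 10^((Cq − a)/b).
3. Apply your assay's established corrections for recovery and dilution, and divide by the RNA input to get copies per nanogram.
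4. Report each animal's value and the spread across animals. Give any reading under the quantification limit as below that limit, without turning it into zero.
5. Show the liver value alongside, so that readers can compare the gland with a tissue rich in miR-122.

In the manuscript, cite the RT-qPCR as your evidence and state the assay's limit. You can describe the target distribution with the other array results, but the scarcity claim would stand just as well if those targets were unshifted. "Scarce" is also a better word than "absent", since a low reading leaves room for a small amount.

You need no further experiment or target analysis for this statement. If the plate reads as you suppose, write that miR-122 is scarce in these glands.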